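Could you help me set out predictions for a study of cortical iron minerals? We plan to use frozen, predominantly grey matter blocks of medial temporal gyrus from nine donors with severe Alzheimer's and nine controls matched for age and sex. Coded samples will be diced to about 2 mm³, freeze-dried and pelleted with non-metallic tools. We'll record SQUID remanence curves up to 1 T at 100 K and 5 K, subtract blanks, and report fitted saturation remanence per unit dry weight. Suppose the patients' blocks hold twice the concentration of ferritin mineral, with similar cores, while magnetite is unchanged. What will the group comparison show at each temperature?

At 100 K the groups should show no systematic difference. At 5 K the patients' remanence per gram should be clearly higher, approaching twice the control value.

Ferritin cores have blocking temperatures of roughly 10–20 K, so at 100 K they are superparamagnetic and retain no remanence. That measurement reports blocked magnetite or maghemite, which you have assumed is unchanged.

At 5 K much of the ferritin is blocked and adds its own remanence. It is far weaker than magnetite per gram, but cortex holds roughly a thousand times more of it, so it should dominate. The unchanged magnetite contribution keeps the ratio somewhat below two. For example, if ferritin supplies 90% of the control signal, patients will read 1.9 times higher.

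A field of 1 T may not fully saturate ferritin, but similar cores reach the same fraction of saturation in both groups, so the ferritin signal still doubles. Individual donors may overlap, but expect the group means to separate at 5 K only.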